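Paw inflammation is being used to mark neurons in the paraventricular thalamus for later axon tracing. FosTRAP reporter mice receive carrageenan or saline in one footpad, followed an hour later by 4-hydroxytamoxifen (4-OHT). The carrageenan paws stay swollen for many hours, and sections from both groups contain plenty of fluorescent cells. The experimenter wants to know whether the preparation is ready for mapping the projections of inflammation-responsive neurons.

Likely problem: This nucleus responds to handling and needle puncture. CreER induced by the footpad injection lingers, so 4-OHT given near the usual Fos peak can permanently mark cells unrelated to inflammation. Subtracting saline counts will not tell you which axons belong to them.

Main fix: Find a delay that outlasts the injection response but still catches inflammatory activity. Run carrageenan and saline with 4-OHT at two and five hours, and add a group given only 4-OHT. Use the delay at which saline falls close to that baseline while carrageenan stays high. Accept a smaller labeled population if it is better separated from the control.

Use the following procedure for both the pilot and the main experiment.

1. Accustom the mice to handling for five days. Keep them in individual cages from three days before labeling through one day afterward.
2. Inject without general anesthesia, which can itself induce Fos.
3. At the assigned delay, give 50 mg/kg 4-OHT intraperitoneally from a fresh 5 mg/mL solution in saline containing 5% DMSO and 5% Tween-80. Repeat the timing check if you use oil, which changes drug release.
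4. Count at matched rostrocaudal levels, keeping subdivisions and, where distinguishable, sides separate.
5. Verify that treatment does not affect primary visual cortex labeling. Then divide each mouse's labeled-cell density in the target by its density in that cortex.
6. Begin tracing only once this ratio is higher with carrageenan than with saline, counting each mouse as one replicate.

Limits: Five hours is a tentative starting point borrowed from formalin labeling in the central amygdala, so your pilot must establish whether it suits this stimulus and region. Late dosing favors cells with sustained or late activity. Shorten the delay if you want the earliest responders, or if thalamic activation proves brief despite the lasting swelling.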